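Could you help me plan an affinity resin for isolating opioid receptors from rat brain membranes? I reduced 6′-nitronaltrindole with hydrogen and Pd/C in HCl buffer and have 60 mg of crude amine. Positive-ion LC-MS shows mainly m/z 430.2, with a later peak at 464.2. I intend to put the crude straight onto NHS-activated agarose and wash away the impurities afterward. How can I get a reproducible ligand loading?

Purify the amine before loading it. Your 464.2 peak fits a monochlorinated amine (+34 Da), which can form in HCl even during hydrogenation. It would also bond to the agarose, so washing would not remove it. Confirm the assignment by finding a coeluting 466.2 ion about one-third as intense. Then isolate the 430.2 compound by preparative HPLC, couple a known amount, and estimate loading from what remains in the supernatant and washes. For future batches, hydrogenate the free base with acetic acid in place of HCl.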